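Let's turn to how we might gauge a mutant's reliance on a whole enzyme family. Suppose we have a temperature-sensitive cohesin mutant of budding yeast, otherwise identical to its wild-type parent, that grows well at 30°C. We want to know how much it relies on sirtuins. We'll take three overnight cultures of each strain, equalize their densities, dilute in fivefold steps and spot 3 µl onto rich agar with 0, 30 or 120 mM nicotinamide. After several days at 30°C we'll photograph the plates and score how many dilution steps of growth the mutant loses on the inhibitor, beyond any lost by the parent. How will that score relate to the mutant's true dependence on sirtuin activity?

If this score misled me despite a healthy parent and good untreated plates, where would I look? Those controls cannot show which action of nicotinamide hurt the mutant.

My first suspect is metabolism, since yeast converts nicotinamide to nicotinic acid and then NAD+. Those products would have to harm a cohesin mutant selectively, enough to cost a fivefold step. But NAD+ levels are regulated, excess nicotinic acid can be exported, and neither has an obvious route to damaging cohesion. Conversion is also unlikely to exhaust such a large reservoir of inhibitor. Sirtuin inhibition offers a direct explanation, because Hst3 and Hst4 control H3K56 deacetylation, which matters for cohesion, and Sir2 supports cohesion at silent chromatin.

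I also wonder about general stress at 120 mM. Subtracting the parent removes the shared burden, though a fragile mutant could suffer somewhat more. That would concern me mainly if sensitivity appeared only at that dose, since 30 mM should already inhibit sirtuins substantially.

I therefore expect the score to track true dependence reasonably well, as a coarse measure for the family at 30°C. The mutant will probably lose more steps than its parent, especially at 120 mM, though the score won't identify which sirtuin matters.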